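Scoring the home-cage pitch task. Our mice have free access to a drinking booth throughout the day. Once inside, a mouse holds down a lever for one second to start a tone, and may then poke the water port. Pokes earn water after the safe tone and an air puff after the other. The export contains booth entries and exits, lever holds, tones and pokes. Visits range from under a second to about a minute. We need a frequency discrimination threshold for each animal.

1. Score every lever-started trial, however soon the mouse leaves. When entry alone triggers tones, aimless brief visits inflate false alarms and can justify a duration cutoff. Here the lever hold shows intent and casual visits generate no trial, so a cutoff would discard real decisions.
2. Calculate withholding rates H (punished) and F (safe) as (pokeless trials + 0.5)/(trials + 1), because rates of zero or one give infinite scores.
3. Convert both to normal quantiles and subtract, giving d′ = z(H) − z(F), which separates sensitivity from caution. Report the frequency difference where d′ reaches 1, as usual.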